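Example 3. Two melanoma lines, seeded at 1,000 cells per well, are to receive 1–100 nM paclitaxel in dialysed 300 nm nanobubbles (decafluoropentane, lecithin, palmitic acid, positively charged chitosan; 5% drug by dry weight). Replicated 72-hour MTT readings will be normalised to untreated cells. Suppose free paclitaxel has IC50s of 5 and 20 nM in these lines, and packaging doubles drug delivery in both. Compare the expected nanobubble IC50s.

Let's imagine that we get tidy curves and healthy untreated wells, yet the IC50s are wrong. What could those wells have missed? They never meet the carrier, so any killing by cationic chitosan or palmitic acid, or any effect on MTT reduction, would be credited to paclitaxel.

We can put a size on that. Paclitaxel weighs about 854 g/mol, so our top dose of 100 nM is 85 ng/ml. At 5% loading, that means about 1.7 µg/ml of dry formulation. Around 2.5 to 10 nM, where we expect the midpoints, we have only 0.04 to 0.17 µg/ml. Chitosan and palmitate generally need roughly tens of micrograms per millilitre or more to harm cells, so we are around a hundredfold short or better where it matters. The volatile decafluoropentane is outside that dry weight, but it is fairly inert and heavily diluted too. Blank nanobubbles would document this, though we should expect them to read like untreated cells.

We might also wonder whether doubled delivery really translates into a doubled effective dose. It could fall short if cells were already stripping most of the drug from the medium. However, 1,000 cells occupy only a few nanolitres in roughly 100 µl, so even thousandfold accumulation initially takes just a few per cent. Drug trapped inside the carrier could also blunt the gain, but we are given doubled delivery, and 72 hours allows considerable time for release from such a thin shell.

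So we expect each curve to shift twofold to the left, giving nanobubble IC50s of about 2.5 nM and 10 nM, expressed as paclitaxel. Both fall within the tested range, although the lower one has little room for defining its upper plateau. The first line remains four times as sensitive as the second.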